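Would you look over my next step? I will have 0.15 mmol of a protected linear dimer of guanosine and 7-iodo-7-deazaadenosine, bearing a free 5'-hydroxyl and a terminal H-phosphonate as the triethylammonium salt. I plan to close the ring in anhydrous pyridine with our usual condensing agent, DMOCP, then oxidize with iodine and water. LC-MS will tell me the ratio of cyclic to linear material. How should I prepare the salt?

The usual preparation is simply to dry the salt from pyridine, and its weak point is that any water left behind consumes condensing agent. Careful drying takes care of that.

Drying alone does fall short earlier in this route, when the detritylated deazaadenosine monomer, as its triethylammonium salt, meets a phosphoramidite in acetonitrile. There it dissolves and reacts poorly unless first treated with dichloroacetic acid and pyridine. Your step is the cyclization in pyridine, which needs no such treatment.

Co-evaporate the dimer three times with anhydrous pyridine and redissolve it under argon at your normal cyclization dilution, which favors ring closure over oligomer formation. Add your standard charge of DMOCP and stir for the customary time. Then add water and iodine to oxidize the new linkage, quench the excess iodine, and work up as you ordinarily do. Record the cyclic to linear ratio by LC-MS and take the macrocycle on to purification.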